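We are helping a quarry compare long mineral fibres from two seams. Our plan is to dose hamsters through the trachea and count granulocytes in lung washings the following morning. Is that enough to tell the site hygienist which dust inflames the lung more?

Washing recovers only loose cells from airspaces that fluid can enter. Long fibres may trap cells in congested tissue, so the harsher dust could return fewer granulocytes.

Reserve identically dosed hamsters and controls for histology that same morning. Fix their lungs unwashed, then grade coded sections of all lobes for infiltrates, early granulomas and interstitial thickening. Name the worse seam when grades and counts agree. If heavy lesions accompany modest counts, report both and leave the order open. The supporting evidence is limited and comes from mice, so this comparison is your own check.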